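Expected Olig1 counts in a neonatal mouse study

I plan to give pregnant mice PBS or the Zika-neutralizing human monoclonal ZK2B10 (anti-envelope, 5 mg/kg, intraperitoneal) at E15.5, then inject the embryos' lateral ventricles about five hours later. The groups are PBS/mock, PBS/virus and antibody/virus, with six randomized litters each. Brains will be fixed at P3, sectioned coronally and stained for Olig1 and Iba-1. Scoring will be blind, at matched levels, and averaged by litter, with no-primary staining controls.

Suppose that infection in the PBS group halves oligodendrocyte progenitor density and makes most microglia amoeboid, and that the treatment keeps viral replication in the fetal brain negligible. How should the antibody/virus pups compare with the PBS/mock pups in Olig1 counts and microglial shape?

The obvious expectation is that the antibody/virus pups will resemble the PBS/mock pups, because progenitor loss and microglial activation follow from virus multiplying in the brain.

That could fail if the inoculum or the antibody caused lasting harm without replication. Injection injury is shared with the mock group, so it would not separate them. The injected virions and any immune complexes might briefly stimulate microglia, but that is a small, single exposure about a week before fixation. The antibody targets viral envelope, so there is little reason to expect it to affect oligodendrocyte progenitors directly. Antibody-dependent enhancement would require increased infection, which negligible replication rules out.

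The expectation therefore holds. Olig1-positive cell density should be close to the PBS/mock value and roughly twice that in the PBS/virus group. Microglia should also look like those in mock pups, mostly bearing the short, simple processes typical of P3, with some amoeboid cells in developing white matter, as is normal at that age.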